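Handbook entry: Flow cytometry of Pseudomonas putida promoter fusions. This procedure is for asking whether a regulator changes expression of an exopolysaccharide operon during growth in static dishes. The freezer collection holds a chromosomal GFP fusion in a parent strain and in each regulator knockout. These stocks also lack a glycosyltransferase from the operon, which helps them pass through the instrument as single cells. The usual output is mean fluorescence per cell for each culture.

A fluorescence ratio belongs to the genetic background in which it was measured. Losing polysaccharide synthesis can make a regulator look roughly twofold repressive when it does almost nothing in intact cells, even if both strains share the loss.

1. Build the parent and knockout with the same fusion and all matrix genes present. This pair provides the effect size.
2. Grow them with the two freezer stocks in static dishes, matching the phenotype's medium and temperature, because regulation can depend on conditions.
3. Collect attached and floating cells, disperse them, and inspect them by microscopy. Aggregates register as bright events, while gating them out may discard the matrix producers.
4. Subtract autofluorescence and report the intact knockout-to-parent ratio, its confidence interval across cultures, and the absolute difference. A ratio tightly around one means no substantial effect.
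5. Fit log fluorescence against regulator, background and their interaction. Approve the freezer stocks for this promoter and condition only if the interaction interval is narrow and near zero. Otherwise, verify strains and gating, and keep the intact value.

The evidence is limited to one lacZ fusion in another species, so step 5 may reveal a different distortion or none.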